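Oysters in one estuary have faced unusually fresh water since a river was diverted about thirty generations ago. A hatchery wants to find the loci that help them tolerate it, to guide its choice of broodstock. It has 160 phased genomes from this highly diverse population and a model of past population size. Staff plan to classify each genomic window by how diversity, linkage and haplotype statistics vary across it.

Thirty generations is so brief that many favored alleles will not have fixed. Suppose one arose on a single haplotype and now has frequency p. Two randomly drawn chromosomes both carry it with probability p², and such pairs are nearly identical nearby. Diversity at the target is therefore roughly 1 − p² of its former level.

Now consider the flank of a completed sweep, where recombination has left a fraction q of chromosomes with the sweeping haplotype. Diversity there is roughly 1 − q² of its former level. When p matches q, the two places look alike. This plausibly explains why classifiers that know only completed sweeps call most centered partial hard sweeps linked, and few soft.

It follows that training must contrast these cases. Keep the five usual classes and add partial hard, partial soft and both linked equivalents. Simulate around 2,000 of each under the oysters' history, drawing p from 0.20 to 0.99 and positioning sweeps centrally or off center among 11 subwindows. Normalize each statistic across subwindows and fit a convolutional network.

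Most partial hard sweeps should become detectable at little expense to other classes. Support across labs is inconsistent, so check against five-class training on withheld oyster simulations.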